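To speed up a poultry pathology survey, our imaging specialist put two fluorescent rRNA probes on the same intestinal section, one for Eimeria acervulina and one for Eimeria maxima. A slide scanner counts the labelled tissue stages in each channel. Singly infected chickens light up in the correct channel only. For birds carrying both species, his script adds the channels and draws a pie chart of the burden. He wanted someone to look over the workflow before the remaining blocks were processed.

The script has no way to count a parasite that is dark in both channels. Such parasites can occur in co-infected tissue even when the controls look perfect, and the pie will still close at 100%, with too large a slice for the better-detected species. Imaging both probes on one section does nothing to reveal them. The workflow needs these changes.

1. Stain the neighbouring section with an Eimeria-wide rRNA probe for every block, and another with haematoxylin and eosin. This matters most. Losses can vary between specimens, so a single validation run is insufficient.

2. Register the images and count the same stages in the same regions, checking by eye that the objects are parasites. Record densities A for acervulina, B for maxima and G for the genus.

3. Scan repeated genus sections to learn how far counts differ through sampling alone.

4. Export A/G, B/G and an unassigned fraction, 1 − (A + B)/G, for each gut segment of each bird.

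5. Keep the existing chart when A + B matches G within that variation. When it is clearly larger, look for cross-hybridization or poor genus signal.

6. When it is smaller, draw the gap as its own grey slice and give the acervulina share as A/G to 1 − B/G. Hypothetical densities of G = 200, A = 90 and B = 30 would read as 75% in the current script, yet allow 45% to 85% before sampling error. Name a predominant species only if its minimum is clearly above half.

7. Estimate each probe's sensitivity as species density over genus density in several single infections. Divide by these values only if they are stable and the corrected sum matches G. Otherwise retain the ranges and consider another rRNA target region.

The calculation has not been formally validated, and it fails if the genus probe favours one species or another Eimeria is present. Chickens often carry several, so screen the blocks by PCR.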